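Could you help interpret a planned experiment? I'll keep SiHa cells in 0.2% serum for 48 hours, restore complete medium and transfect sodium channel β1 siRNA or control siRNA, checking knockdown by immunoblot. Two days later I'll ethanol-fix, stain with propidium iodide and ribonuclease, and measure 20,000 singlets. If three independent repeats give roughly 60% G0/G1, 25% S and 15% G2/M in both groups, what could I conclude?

Both groups undergo the same starvation, refeeding, transfection and staining, so these effects should largely cancel. Timing deserves a closer look, because serum acts within hours, whereas β1 protein may take a day or more to decline. Cells could therefore re-enter the cycle before depletion. By 48 hours, however, a strong block arising after knockdown should have begun to shift the distribution, provided that depletion was not very late. Residual synchrony is unlikely to conceal it, since SiHa cells express HPV E7, which weakens arrest on serum withdrawal, and any synchrony decays after release.

Propidium iodide also reports proportions among the cells recovered. Equal fractions could conceal proportional slowing of every phase, or cell loss spread across phases. An exactly balanced slowing is less likely than little effect, but a modest change in cycle length could move the fractions by only a few percentage points. This limits claims about proliferation without undermining the comparison of distributions.

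Provided that the immunoblot confirms substantial depletion, the conclusion is that β1 knockdown produced no detectable change in SiHa cell-cycle distribution 48 hours after serum restoration and transfection, with no evidence of phase-specific arrest. That is a valid negative result for these conditions. It does not establish that β1 is dispensable for initial cell-cycle re-entry or that growth rates are identical, the latter requiring cell counts over time.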